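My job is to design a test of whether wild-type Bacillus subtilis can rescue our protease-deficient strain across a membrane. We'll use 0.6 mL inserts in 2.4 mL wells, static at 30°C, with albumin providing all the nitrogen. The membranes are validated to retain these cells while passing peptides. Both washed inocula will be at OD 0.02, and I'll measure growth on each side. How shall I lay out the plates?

Anyone would ask whether wild type could slip through and fake a rescue, but the validated membranes deal with that. Less obvious is that unequal chambers make me choose a population ratio whenever I choose a position. When everyone depends on an enzyme that only some secrete, that ratio can decide whether anything grows, probably because the dependants siphon off what the secretors need to divide.

If I treat the insert as a little feeder and put wild type there, the mutant makes up 2.4 parts in 3.0. I could get two flat curves and report that rescue needs contact.

At 80% non-producers, both Bacillus strains can fail to grow measurably, while at 20% both should do well. So wild type goes in the well and mutant in the insert. I'll add mutant opposite cell-free medium as the baseline for rescue, wild type opposite cell-free medium to reveal any suppression, and the same pairings on glutamate for three days.

I shouldn't treat those percentages as universal. Other groups get mixed results, including mixtures of other species that catch up or come out ahead. Leaving the positions fixed, I'll adjust densities to give 20%, 50% and 80% mutant at two albumin concentrations. I'll book the incubator for nine days to begin with, and extend that for any mixture that hasn't reached its plateau.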